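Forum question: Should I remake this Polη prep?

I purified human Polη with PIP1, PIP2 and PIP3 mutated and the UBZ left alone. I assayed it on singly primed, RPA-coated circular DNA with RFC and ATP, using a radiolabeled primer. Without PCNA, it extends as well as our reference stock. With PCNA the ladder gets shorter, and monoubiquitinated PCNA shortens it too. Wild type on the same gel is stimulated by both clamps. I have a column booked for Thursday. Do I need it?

Best answer: Keep the prep, because this mutant should extend less with either clamp. Loading apparently obstructs the primer end, and Polη needs its internal PIP boxes to overcome that. The UBZ cannot stimulate without at least one PIP box, so demanding unchanged extension or partial rescue would reject good protein.

Measure the fraction of primers extended past a fixed length, and divide each clamp value by the no-PCNA value. Expect both mutant ratios below one. The evidence is limited and qualitative, so repeat the assay and omit RFC to check whether the decrease depends on loading.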